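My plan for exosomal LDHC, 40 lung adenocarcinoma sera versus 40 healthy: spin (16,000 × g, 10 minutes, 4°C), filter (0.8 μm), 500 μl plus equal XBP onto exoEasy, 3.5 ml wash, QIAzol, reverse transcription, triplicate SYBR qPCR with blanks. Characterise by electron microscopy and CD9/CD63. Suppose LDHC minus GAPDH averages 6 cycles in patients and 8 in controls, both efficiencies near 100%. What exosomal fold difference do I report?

A lower ΔCt means more LDHC relative to GAPDH, so the patients have the higher level. Taking controls as the calibrator, ΔΔCt = 6 − 8 = −2. With both efficiencies near 100%, each cycle is a doubling, and the ratio is 2² = 4.

Could RNA from cells or debris be passing as exosomal? Enough would have to reach the column to compete with the vesicle RNA. Clotting and serum separation already remove nearly all cells, 16,000 × g for 10 minutes pellets the stragglers, platelets and large fragments, and the 0.8 μm filter backs that up. Both groups get the same treatment, so residual debris is an unlikely source of a two-cycle gap. Electron microscopy and CD9/CD63 will document the vesicles recovered.

For the write-up, average the triplicates first, then use the 40 individual ΔCt values per group for the test and confidence interval. Report exosomal LDHC mRNA, normalised to GAPDH, as about fourfold higher in lung adenocarcinoma patients than in healthy controls.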